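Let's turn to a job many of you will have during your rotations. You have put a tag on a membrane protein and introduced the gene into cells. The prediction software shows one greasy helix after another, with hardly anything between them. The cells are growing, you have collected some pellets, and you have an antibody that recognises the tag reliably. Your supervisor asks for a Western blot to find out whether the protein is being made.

Most of you would set the block to 37°C, having learned that boiling makes membrane proteins clump. Yet for a very hydrophobic protein, even 37°C can turn a faint band into nothing. Your loading control will look lovely. Another transporter on the same gel may look lovely too. Neither tells you what happened to yours. So put a room-temperature sample on your very first blot.

Here is how. Digest the washed pellet with DNase I before it meets SDS, or the unheated lysate will be too gluey to load. Add an equal volume of 2× Laemmli at room temperature, ending up with 2% SDS and 5% β-mercaptoethanol. Now, before anything gets warm, make two tubes. One stays out and the other goes to 37°C, both for about 45 minutes. Do the same with untagged cells. Load equal amounts next to each other, include a long exposure, and choose the clearest specific band. If you can afford only one tube, leave it out.

Don't panic if the band runs a fifth to a quarter below its predicted mass, since intact membrane proteins can do that. If you see one at double the mass, heat a separate aliquot to 80–85°C. Losing the upper band while keeping the monomer supports a dimer.

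What if you already warmed everything and saw nothing? Write "unconfirmed" and repeat at room temperature from a new pellet, because you may not be able to reverse the damage. If that fails too, then try immunofluorescence, change the extraction or transfer, and check your construct and transcript.

I should say that the evidence here is slight. Aggregation is the likely explanation, but it is unproven, and room temperature need not always be better. That is why you compare for each protein. For soluble ones, you generally needn't bother.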